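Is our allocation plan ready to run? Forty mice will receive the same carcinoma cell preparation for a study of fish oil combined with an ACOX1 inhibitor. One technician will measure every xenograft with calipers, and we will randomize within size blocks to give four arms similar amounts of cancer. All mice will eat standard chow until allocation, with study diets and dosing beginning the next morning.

Best answer: People often worry about differences between caliper operators, but you have only one. The step worth thinking through is treating the size of a lump as its cancer content. Whenever a measurement includes other material, groups with equal readings can hold unequal amounts of the target, provided something has made their composition differ.

Your combination can do that. Under ACOX1 inhibition, fish-oil-fed mice can lose cancer cells without their tumors getting measurably smaller, probably because fluid and necrosis take up the room. That is why final efficacy in such studies rests on viable, pan-keratin-positive cells in whole sections.

At allocation, however, no mouse will have had either fish oil or drug. All share the same cells and chow, so nothing can yet have changed one arm's composition systematically, and randomization handles the chance differences. Measure with calipers, form your blocks and allocate as written.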